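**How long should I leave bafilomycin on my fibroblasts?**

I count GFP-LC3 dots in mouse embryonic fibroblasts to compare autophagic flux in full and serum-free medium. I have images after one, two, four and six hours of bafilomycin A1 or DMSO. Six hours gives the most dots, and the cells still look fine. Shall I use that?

**Best answer**

Most people would start by taking the biggest signal from healthy cells. But bafilomycin disturbs more than autophagy, and GFP-LC3 can mark aggregates or other membranes. Those dots would count as flux, even in cells that look perfect.

Repeat your series in both media, adding a matched line that cannot make autophagosomes, such as a FIP200 knockout, carrying the same reporter. For each line, medium and time, subtract mean dots per cell in DMSO from the mean in bafilomycin.

Your minimum exposure is when lysosomes are demonstrably impaired and the wild-type difference is reproducibly positive. Your maximum is when the knockout's difference leaves zero, or sooner if counts saturate or cells deteriorate. The knockout may have dots already, so watch its change.

Pick one time inside those limits for both media, even if the block is still partial. At that time, check that the knockout's confidence interval excludes an effect big enough to alter your answer. If no time qualifies, change the dose or drug. Confirm the result with protease inhibitors, timed the same way.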